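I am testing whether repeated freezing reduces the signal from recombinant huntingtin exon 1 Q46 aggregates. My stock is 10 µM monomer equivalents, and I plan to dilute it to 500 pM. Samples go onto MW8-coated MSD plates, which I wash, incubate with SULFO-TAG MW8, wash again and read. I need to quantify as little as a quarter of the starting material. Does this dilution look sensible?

Your aggregates are captured on a plate and washed before an electrochemiluminescence read, and that makes 500 pM a sensible choice. Dilution this deep causes trouble when MW8 is used as donor and acceptor in TR-FRET, which needs tens of nanomolar to see anything. Your format reaches down to around 20 pM. A quarter of your starting amount is 125 pM, about six times that limit.

Go ahead as planned. Resuspend the stock thoroughly, then dilute it 1:100, 1:100 and 1:2 in buffer with albumin and Tween-20. Treat every freezing condition identically. Put buffer blanks and a dilution series of reference aggregates on each plate, and read the remaining amount from that curve. Exact limits are not widely confirmed, so check that your 125 pM standard lies well above the blank mean plus three standard deviations.

Include uncleaved fusion protein and cleaved Q16 at the same concentration as specificity controls. There is no reason to load more sample, since unaggregated protein can begin to register in this format in the low nanomolar range.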